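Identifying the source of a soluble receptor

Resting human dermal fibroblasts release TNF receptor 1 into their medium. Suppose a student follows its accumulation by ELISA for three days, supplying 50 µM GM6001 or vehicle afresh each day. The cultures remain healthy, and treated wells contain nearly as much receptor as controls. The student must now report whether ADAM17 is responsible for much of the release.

These data cannot settle the question. Slow, constitutive shedding can persist under generous daily doses of GM6001 or BB-94 and still depend on ADAM17. The deciding experiment is stable depletion of the enzyme, whatever the drugs have shown.

1. Prepare cultures with at least two independent lentiviral ADAM17 shRNAs, plus untransduced, empty-vector and non-targeting controls. Transient siRNA may fade too early. Begin with one infectious unit per cell and magnet-assisted transduction.
2. Wait 48 hours, select for 48 hours in puromycin, and allow 48 hours of recovery. Start near 1.2 µg/ml and adjust by kill curve.
3. Condition fresh medium for 72 hours. Verify depletion by western blot when collection begins and ends, taking care over nonspecific bands flanking ADAM17.
4. Assay the medium by ELISA and normalize to cell number. Cellular receptor is no substitute, because it need not rise when shedding falls.
5. Calculate fractional reduction as 1 − (knockdown ÷ non-targeting control), using at least three biological replicates and two isolates.
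6. In parallel, compare separate TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus. Inhibition confined to TIMP-3 fits ADAM17, although TIMP-3 has other targets.
7. Titrate the adenovirus and measure caspase-3 activity. TIMP-3 can cause apoptosis within two or three days, and ADAM17 depletion may lower the tolerated dose.

A reduction with both shRNAs establishes dependence on ADAM17, without proving direct cleavage. Reject a major role only when strong depletion leaves release unchanged and the confidence interval excludes a meaningful reduction. Failure of active TIMP-3 to inhibit reinforces that verdict. Weak depletion or disagreement between shRNAs leaves the question open.

Why the drugs can fail is unknown. The evidence is confined to one substrate and cell type, with drug activity unconfirmed. Running inhibitors beside the knockdown will reveal whether the two disagree in fibroblasts.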